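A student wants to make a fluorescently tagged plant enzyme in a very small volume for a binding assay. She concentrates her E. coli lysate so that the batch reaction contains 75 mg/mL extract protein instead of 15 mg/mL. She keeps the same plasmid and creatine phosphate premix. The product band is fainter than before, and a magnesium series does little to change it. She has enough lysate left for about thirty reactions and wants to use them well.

**1. What should she vary next, and how?**

She should vary the nucleoside triphosphates (NTPs), since concentrated extract needs more than a standard premix provides. With 1× defined as 1 mM each of ATP and GTP plus 0.67 mM each of CTP and UTP, she should run 1×, 2× and 3× at both lysate concentrations. About 14 mM added magnesium is a starting point for 2×. She should retune it afterward, because each 1× brings about 3.3 mM of magnesium-binding nucleotide.

**2. Could she save material by optimizing only at 15 mg/mL?**

No. High NTP levels inhibit dilute lysate, so that screen would reject the very doses likely to rescue the concentrated reaction. The optimum moves upward as extract increases.

**3. What would count as success?**

Two to three times the usual NTPs should bring yield back toward that of her original reaction, with little gain beyond it. The evidence comes from one reporter and one way of preparing extract, so she should confirm the improvement with her enzyme on another day.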